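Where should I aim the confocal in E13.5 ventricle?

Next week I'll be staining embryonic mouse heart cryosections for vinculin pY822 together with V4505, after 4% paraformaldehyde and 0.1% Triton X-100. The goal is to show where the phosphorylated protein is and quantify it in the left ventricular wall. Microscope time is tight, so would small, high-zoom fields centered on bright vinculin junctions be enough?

No, widen the fields to take in complete myocytes. Expect strong pY822 at E13.5, mostly as specks in the cytoplasm, while V4505 lights up adhesions. Cropping to junctions, masking on V4505 or erasing unmatched specks would each throw away much of your real signal.

Judge specificity against E13.5 homozygous Y822F heart, where that residue cannot be phosphorylated, and bring single-stain and secondary-only slides too. Use the negatives to fix your cutoff, identify myocytes with alpha-actinin, and quantify everything above the cutoff from the cell interior out to the junctions.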